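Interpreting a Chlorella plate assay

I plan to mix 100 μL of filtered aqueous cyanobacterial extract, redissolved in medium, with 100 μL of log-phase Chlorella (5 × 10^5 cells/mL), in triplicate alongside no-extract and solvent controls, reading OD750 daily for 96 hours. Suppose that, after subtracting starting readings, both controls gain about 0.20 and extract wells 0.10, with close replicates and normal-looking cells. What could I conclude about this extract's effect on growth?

I'll start by following the extract into the well. Water extraction leaves much of the lipophilic material behind, filtration removes debris and anything bound to it, and mixing halves the concentration. Those steps define what I am testing, but they cannot invent an inhibition. Coloured material does come through, so I wonder whether fading pigment could subtract from the apparent growth. It would have to lose about 0.10 absorbance units at 750 nm, where phycobiliproteins and chlorophyll barely absorb. That is unlikely for a filtered extract, and it would show up as a conspicuously high starting reading.

Next I follow the cells. They start at 2.5 × 10^5 per mL, turn light and nutrients into biomass, and scatter light out of the reader's beam. Could that last conversion be nonlinear enough to mislead me? Gains of 0.10 to 0.20 from a dilute inoculum lie in the range where scattering is normally close to proportional to biomass. Any saturation would also compress the denser controls more, making me underestimate the inhibition.

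The cells could also end up in clumps, or become smaller and scatter less each. To account for the whole result, the same number of cells would have to give roughly half the signal. Normal-looking cells and close replicates make a change that large unlikely, although modest size differences could shift the exact percentage.

I would conclude that this extract, at this dose, inhibits Chlorella growth, reducing the 96-hour biomass gain measured by OD750 by about 50%. The matching controls show that the solvent is not responsible. Half the gain does not mean half the division rate, since in exponential growth it can amount to only about one lost doubling. The result also does not identify the active component or show killing. My daily curves can help distinguish a lag from sustained slowing, and a dilution series would give the potency.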